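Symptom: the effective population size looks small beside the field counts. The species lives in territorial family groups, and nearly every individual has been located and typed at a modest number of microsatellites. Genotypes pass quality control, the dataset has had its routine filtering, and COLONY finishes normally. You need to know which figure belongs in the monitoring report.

The usual response is to remove close relatives over a wider area, since fewer siblings should raise sibship Ne. In a near-census, this can backfire. For wolves, moving from 10 to 25 km may cost a third or more of the estimate. Losing settled neighbours or shrinking the sample could be responsible, but neither explanation is tested, and sparse samples or large marker panels may behave differently.

To fix it, restore all genotypes for one generation. Thin first-degree pairs only within about one home range, which is 10-15 km for Central European wolves, and rerun the full-likelihood analysis. Bracket that distance with smaller and larger ones. If random subsamples of equal size fall just as far, suspect sample size.

To verify the fix, calculate demographic Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults, while k and V are the mean and variance of lifetime offspring gaining territories, from completed lives only. Failing that, use pack number for European wolves. Report all runs, favouring the distance that follows this benchmark across periods.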